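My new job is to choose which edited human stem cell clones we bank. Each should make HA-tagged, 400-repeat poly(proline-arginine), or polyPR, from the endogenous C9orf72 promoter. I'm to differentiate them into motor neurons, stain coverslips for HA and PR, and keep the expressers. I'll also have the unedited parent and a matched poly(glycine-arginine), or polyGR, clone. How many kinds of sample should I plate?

Coverslips alone could make me throw away good clones. A knock-in mouse line of this design makes polyPR and loses motor neurons, yet neither antibody reveals the protein in fixed sections. Human cultures may or may not behave that way, so I'll plate sister wells for lysate.

I'll harvest those unfixed in RIPA with 2% SDS and inhibitors, sonicate, and clear at 13,000g for 20 minutes at room temperature. Then I'll run a Meso Scale Discovery sandwich immunoassay, capturing and detecting with anti-PR PR32B3 at 2 µg/ml. The parent supplies background and the polyGR clone checks specificity. This works on mouse tissue and is my first thing to try in cells.

The coverslips need parental controls, polyGR cells for the HA stain and, if available, known polyPR aggregates. Specific staining confirms expression where I see it. Clones negative both ways get transcript, repeat integrity and assay sensitivity checks before any verdict. Clones positive only in lysate go into the bank, recorded as expressing polyPR with localization unknown.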